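Five minutes separate the shocks when a fly's seizure threshold is measured at increasing voltages. Even so, the weak opening shocks can apparently protect against later ones, possibly by exhausting the vesicles that carry neurotransmitter. A susceptible fly then passes for resistant.

Yeast exposed to fluconazole plus cyclosporin A dwindle during the first day, but are multiplying by the third. Nobody knows why, and an early count overstates the lasting kill. In both systems, what a treatment achieves depends on how much exposure has gone before.

**Exercise**

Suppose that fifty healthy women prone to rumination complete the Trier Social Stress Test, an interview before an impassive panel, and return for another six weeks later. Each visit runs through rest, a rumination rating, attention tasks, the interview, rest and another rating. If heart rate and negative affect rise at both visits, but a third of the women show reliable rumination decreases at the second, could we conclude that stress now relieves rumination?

**Solution**

The second measurement comes from subjects with a history of exposure, and such subjects often respond less. The first interview matches the opening shocks or the first day of drug. Reliable increases can indeed collapse from roughly 40% to 2%, possibly as novelty is lost, so the women may seem less vulnerable than they are. Heart rate and affect can rise regardless.

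The decreases require a fact that neither analogy supplies. Rumination can subside between early rest and the stressor, so someone could dip, rise under stress and still finish below baseline. Relief has not been shown.

Obtain an extra rating immediately before the interview procedure. Retain the resting baseline, since it follows rest as the final rating does. For each visit, tally reliable increases, decreases and unchanged cases from both starting points before claiming failure or reversal.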